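It is easy to declare certain mutant mice beyond rescue when the implantation signal LIF fails on the usual day. Their weak progesterone response makes the uterus receptive about a day late, and the same signal then lets embryos attach.

Stimulated horse blood can likewise seem feeble. Its white cells' light output peaks near an hour, for unknown reasons, so a half-hour recording suited to other mammals misses the maximum. In both cases, another animal's timetable hides a real capacity.

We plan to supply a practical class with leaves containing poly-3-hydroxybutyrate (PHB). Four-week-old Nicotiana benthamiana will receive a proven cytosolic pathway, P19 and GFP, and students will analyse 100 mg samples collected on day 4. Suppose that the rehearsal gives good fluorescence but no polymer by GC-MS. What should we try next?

This date also belongs to a faster process, so slowness would pass for inability. GFP corresponds to the normal animals and polymer to the late responders, and we might needlessly replace a sound pathway. Unlike the mice, the leaves aren't known to need a later first dose.

Cytosolic PHB can be undetectable on days 3–5, probably because it accumulates slowly. The following schedule works, though it may not be optimal.

1. Infiltrate on day 0, marking the areas and including pathway-free controls.
2. Re-infiltrate all marked areas on day 5, using fresh cultures.
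3. Harvest on day 13, recording any damage, and confirm quantifiable polymer before the class.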